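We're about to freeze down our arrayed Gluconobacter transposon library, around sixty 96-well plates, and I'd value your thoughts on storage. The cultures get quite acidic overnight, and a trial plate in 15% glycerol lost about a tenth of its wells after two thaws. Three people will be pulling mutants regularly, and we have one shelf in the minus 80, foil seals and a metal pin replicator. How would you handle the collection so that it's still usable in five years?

Make a master that nobody routinely opens and a working copy that never thaws. Acid stress plus repeated thawing probably caused your losses.

Grow in buffered mannitol or sorbitol medium near pH 6, avoiding glucose, and harvest in late exponential phase. Mix in glycerol to 15 to 20% and freeze promptly, testing recovery on one plate first.

Press cold-rated foil onto dry plates. Two sets should fit one shelf in racks, but put the master in another freezer if possible.

To pull mutants, keep the plate on dry ice, pierce that well's foil, scrape, streak and reseal. Reserve the replicator for whole-plate copying, sterilising and cooling it between plates.

Give popular mutants their own cryovials, check a few plates yearly, and make replacement working plates from the master when recovery drops.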